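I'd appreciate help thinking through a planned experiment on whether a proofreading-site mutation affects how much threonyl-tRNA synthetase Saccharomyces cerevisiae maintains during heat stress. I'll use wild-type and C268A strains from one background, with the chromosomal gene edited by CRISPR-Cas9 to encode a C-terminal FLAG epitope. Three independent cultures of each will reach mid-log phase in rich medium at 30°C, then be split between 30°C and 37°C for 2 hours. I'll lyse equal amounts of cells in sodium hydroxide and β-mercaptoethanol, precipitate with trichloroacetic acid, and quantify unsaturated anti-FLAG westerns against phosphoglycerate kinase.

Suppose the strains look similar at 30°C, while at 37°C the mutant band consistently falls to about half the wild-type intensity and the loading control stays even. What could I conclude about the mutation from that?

The natural reading is that C268A reduces how much threonyl-tRNA synthetase cells maintain during heat stress. Similar levels at 30°C argue against a general expression defect, and even loading across independent cultures makes a twofold difference credible.

Could the FLAG tag be responsible? Both strains carry it, so it would have to affect the mutant selectively, and only at 37°C. That is unlikely for eight residues attached at the C-terminus, outside the editing domain. The tagged protein is also the cells' only source of an essential cytoplasmic activity, so their growth shows that it works.

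The straightforward conclusion therefore holds: after 2 hours at 37°C, the mutation leaves cells with about half as much enzyme as wild type. Comparing each strain with its own 30°C sample will show how much of that gap is a fall in the mutant. Destabilisation followed by degradation is a plausible mechanism, though abundance alone does not separate faster turnover from reduced synthesis. You can report that C268A causes a temperature-dependent reduction in synthetase abundance.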